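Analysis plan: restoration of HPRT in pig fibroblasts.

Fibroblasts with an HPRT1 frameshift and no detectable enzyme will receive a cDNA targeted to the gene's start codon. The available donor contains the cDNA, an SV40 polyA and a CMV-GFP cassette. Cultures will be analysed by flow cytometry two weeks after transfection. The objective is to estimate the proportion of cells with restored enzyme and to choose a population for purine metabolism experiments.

The customary endpoint would be percent GFP-positive. We will not rely on it, because GFP with its own promoter can be abundant while the upstream cDNA produces almost nothing. The internal promoter may inhibit the native one despite the intervening polyA. Support for this is limited and comes from another gene, so we will assess it directly.

The primary endpoint will be the HPRT-positive fraction by antibody staining, less the background in unedited mutant cells. Wild-type cells will set the expected intensity, and donor-only cultures will reveal fluorescence that arises without targeted cutting.

We will divide this endpoint by the GFP-positive fraction and accept GFP as a surrogate only when the quotient is near one. A low quotient will trigger junction ddPCR with one primer beyond the homology arm.

If correct integration is common but protein is absent, we will not sort. We will substitute a donor with no internal promoter, encoding HPRT without its stop codon, P2A, GFP, WPRE and polyA. This couples fluorescence to HPRT translation, and it must pass the same test.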